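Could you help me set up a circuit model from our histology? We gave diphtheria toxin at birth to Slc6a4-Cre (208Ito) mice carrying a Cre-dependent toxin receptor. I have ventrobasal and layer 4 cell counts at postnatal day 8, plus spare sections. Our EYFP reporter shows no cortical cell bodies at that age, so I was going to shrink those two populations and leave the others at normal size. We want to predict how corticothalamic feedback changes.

Measure layer 6 before building the model, because it supplies that feedback and may have lost around half its Tbr1-positive neurons. This driver labels it faintly at birth, and the signal disappears within a week even though recombination is irreversible.

1. Image newborn reporter brains and list every labeled population, however weak. Check the raphe too.
2. Count all layers in equal-width strips of your spare sections. Set each model population to 100 × ablated count / control count percent of normal, taking controls from Cre-negative littermates given toxin.
3. Collect a daily series through day 8 for death and microglial stains. Deep-layer death can crest around days five and six, leaving your sections looking quiet.
4. Before modeling the layer 4 deficit as thalamic in origin, confirm that it follows ablation by thalamic receptor electroporation but does not follow layer 6 ablation alone.

Use your own counts as parameters, since evidence for the size of the loss is thin. Direct killing is its likeliest cause, although lost thalamic connections may contribute.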